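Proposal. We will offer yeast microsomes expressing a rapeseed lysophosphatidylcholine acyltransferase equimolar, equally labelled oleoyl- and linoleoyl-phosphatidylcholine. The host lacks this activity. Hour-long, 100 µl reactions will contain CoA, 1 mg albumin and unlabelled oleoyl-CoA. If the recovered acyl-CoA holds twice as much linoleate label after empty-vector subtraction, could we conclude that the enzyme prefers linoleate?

Review. Interference from the host's acyltransferase would be the usual objection, but your strain lacks it.

Your products do spend an hour among other enzymes, which can consume them before counting. Worm RNA likewise fragments during slow, warm lysis, probably through nucleases. To distort a ratio, however, one product must be lost disproportionately. That happens with ricinoleoyl-CoA, which yeast thioesterases convert almost wholly to free acid despite albumin.

Both of your acyl groups are ordinary unsaturated C18 chains, whose CoA esters remain recoverable with this much albumin. A reproducible twofold excess would therefore support a preference for linoleate under these conditions. Proceed as written, collecting the aqueous phase with its precipitated albumin and comparing the two labels in acyl-CoA.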